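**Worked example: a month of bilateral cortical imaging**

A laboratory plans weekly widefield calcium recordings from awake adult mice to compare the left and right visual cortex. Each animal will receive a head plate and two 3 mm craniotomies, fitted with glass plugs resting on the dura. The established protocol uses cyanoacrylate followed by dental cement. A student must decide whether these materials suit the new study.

The glass in this preparation rests directly on the dura, so no adhesive lies between cortex and camera. Glue touches only the perimeter.

Adhesive choice becomes an optical matter when a layer is spread over intact skull and imaged through. Self-setting products can then leave permanent blind areas, each also invalidating its partner across the midline. UV-cured NOA61 under glass is preferred there because faults can be removed before hardening, although reports vary between laboratories and users should confirm the benefit with weekly images.

Here, a bubble in the surrounding cement hides nothing, and the established protocol is appropriate. Seat each plug and hold it steady, dry the adjacent bone, and seal the edge with a little cyanoacrylate. Take particular care that none wicks underneath. Once the seal has set, secure the rims and head plate with dental cement, keeping the glass clean. Protect the windows between recordings, and inspect them at each session for bleeding, dural thickening and bone regrowth. The student has no reason to change materials.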